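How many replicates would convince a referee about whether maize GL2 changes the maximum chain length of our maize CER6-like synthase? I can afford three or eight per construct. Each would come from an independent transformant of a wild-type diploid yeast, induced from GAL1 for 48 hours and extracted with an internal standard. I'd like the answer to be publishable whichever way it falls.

Referees often suspect pseudoreplication, but your independent transformants rule that out. All those cultures do share one recipe, however, and repetition deals only with chance variation. If the recipe keeps an activity from showing, it does so in every flask. With maize pairs on your schedule, expect roughly doubled amounts and nothing beyond the host's 28:0. Eight replicates would just make you surer that GL2 leaves length alone, when it may well extend it.

These pairs can make 30:0 under a different expression regime, for reasons not yet known, so change that before buying more runs. Use high-copy GPD constructs, selective glucose and 72 hours at 30°C, all together. Run three replicates each of empty vector, synthase alone, GL2 alone and the pair, then do the same in a second wild-type diploid. That comes to 24 samples, against 32 for eight replicates in one strain. Count a longer product only if every control lacks it, and report any ceiling as provisional.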